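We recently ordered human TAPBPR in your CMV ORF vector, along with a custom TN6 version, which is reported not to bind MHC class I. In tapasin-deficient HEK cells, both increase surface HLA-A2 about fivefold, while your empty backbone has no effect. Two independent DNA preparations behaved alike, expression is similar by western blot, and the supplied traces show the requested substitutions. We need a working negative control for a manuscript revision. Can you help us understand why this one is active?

TN6 loses binding to folded MHC class I, but overexpressed full-length TN6 still rescues HLA-A2. Its native transmembrane domain and tail keep it largely in the ER and Golgi, where it probably still chaperones nascent A2. Your checks argue against a faulty preparation.

- For a TN6-sensitive assay, fuse both luminal domains to the HLA-G transmembrane domain in place of the native anchor and tail. Confirm that both reach the surface, where they meet folded A2. Wild type should rescue A\*02:01, with TN6 near empty backbone. Check this in your line before using rescue as a proxy for editing.
- If chimeric TN6 still rescues, titrate both plasmids over a 100-fold range, keeping total DNA constant with empty backbone. If they separate, use that dose or a weaker promoter.
- If they don't, compare A2 co-immunoprecipitation in digitonin, and sequence the whole plasmid if TN6 binds folded A2 like wild type.

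If the revision needs full-length TAPBPR, we suggest empty backbone, a core-disrupting mutant and an unrelated ER membrane protein to test for nonspecific effects, with tapasin as the positive control. TN6 remains a suitable negative control with purified, folded A2. Please report the TN6 result too.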